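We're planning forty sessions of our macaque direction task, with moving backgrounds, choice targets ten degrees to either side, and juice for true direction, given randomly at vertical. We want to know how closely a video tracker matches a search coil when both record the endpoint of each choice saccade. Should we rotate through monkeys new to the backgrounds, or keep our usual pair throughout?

Long practice with rewards that penalise an illusion teaches subjects to answer against it. Your pair may well do so, since random juice at vertical still leaves one-sided errors elsewhere. If you wanted the illusion's size, you would underestimate it unless rewards followed each background's estimated perceptual shift.

But your result is the difference between two instruments watching one eye movement. A learned criterion changes which target gets chosen, and both instruments then record that same saccade.

Keep your usual pair and your usual rewards. Calibrate both devices daily, and report the mean and spread of their endpoint differences at each target.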